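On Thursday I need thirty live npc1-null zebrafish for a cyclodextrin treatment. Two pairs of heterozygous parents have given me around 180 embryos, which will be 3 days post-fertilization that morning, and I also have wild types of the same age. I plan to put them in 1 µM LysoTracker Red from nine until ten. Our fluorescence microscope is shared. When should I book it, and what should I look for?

Give the rinsed larvae two hours in dye-free egg water before you sort, which means booking for shortly after noon. Keep them dark at 28.5°C meanwhile.

At ten, every larva will glow, with mutants just marginally ahead, and you would pick siblings by mistake. By noon, normal olfactory placodes should have dimmed while mutant ones hold their signal. Look just in front of the eyes, confirm that your stained wild types have faded, and take the roughly one in four that remain bright. Genotype a sample, since this approach has had little validation.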